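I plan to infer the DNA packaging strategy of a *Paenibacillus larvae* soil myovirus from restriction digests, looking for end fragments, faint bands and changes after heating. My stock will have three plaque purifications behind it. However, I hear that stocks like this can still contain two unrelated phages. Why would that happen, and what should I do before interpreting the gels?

It does happen: at least one soil myovirus stock, grown on a field isolate identified as *P. larvae*, held two, although other stocks on that host showed just one. The cause has not been established. Particles might cling together, the host might release a prophage, or a clean stock might be contaminated during later handling.

You can proceed without knowing which. A digest displays all the DNA present, so a second genome's fragments could pass for the faint or extra bands used to diagnose packaging.

Sequence the same DNA preparation you will cut. Assemble the whole read set de novo, since mapping to an expected genome can leave another unnoticed. Above 100-fold coverage apiece, unrelated genomes come apart. Check all deep contigs and look for mixed bases.

If the stock is mixed, try growing each phage from a PCR-verified single-genome plaque on a host free of both, then resequence and digest again. Assign a packaging strategy only from DNA that yields one phage genome without mixed bases, comparing its bands with that genome's predicted fragments.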